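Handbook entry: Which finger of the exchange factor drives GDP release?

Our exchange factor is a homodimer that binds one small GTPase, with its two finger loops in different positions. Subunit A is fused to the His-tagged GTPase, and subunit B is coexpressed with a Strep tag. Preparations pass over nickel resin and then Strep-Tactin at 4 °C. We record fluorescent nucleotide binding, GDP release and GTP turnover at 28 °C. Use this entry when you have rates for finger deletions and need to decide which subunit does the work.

These rates come from whatever the cuvette contains at 28 °C, which may differ from what the columns captured. A finger's grip on the GTPase can hold the entire complex together. Deleting it from A can therefore liberate B, although the dimer interface is unchanged. B forms wild-type dimers that may act in trans, making a crucial finger appear expendable.

1. Prepare wild type, the A deletion, the B deletion and the double deletion. Add GTPase alone and unfused mixtures, which reveal basal activity and activity in trans.
2. Examine early and late Strep-Tactin fractions on a gel. B homodimers have two tags and tend to elute later, so surplus B is a warning. Combine only early fractions with equimolar chains.
3. Gel-filter in the cold and measure without delay. Chilling seems to limit separation, but clean material can separate again.
4. **Determine every construct's mass at 28 °C.** This step matters most. Use size exclusion with multiangle light scattering, preferably in reaction buffer, and search for free B dimer and assemblies around double the intended mass. Mutants can fail where wild type holds, and floppy tails make elution position unreliable.
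5. Set all three assays against the controls. Intact fusions can exchange nucleotide faster than unfused mixtures, so a mutant matching the unfused wild-type mixture may be working in trans. Good release with poor turnover is also suspicious.
6. Assign roles only from constructs that remain one species of the right mass without swapping subunits. For these, retained activity is (mutant − double deletion)/(wild type − double deletion). An intact, fully active B deletion shows that A's finger suffices.
7. Label all other rates as coming from mixtures. High values may reflect rescue, and low ones may reflect disassembly.
8. Before claiming rescue, add increasing amounts of wild-type dimer to the double deletion and see whether activity returns. Dissociation alone leaves rescue an inference, and its size depends on the system.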